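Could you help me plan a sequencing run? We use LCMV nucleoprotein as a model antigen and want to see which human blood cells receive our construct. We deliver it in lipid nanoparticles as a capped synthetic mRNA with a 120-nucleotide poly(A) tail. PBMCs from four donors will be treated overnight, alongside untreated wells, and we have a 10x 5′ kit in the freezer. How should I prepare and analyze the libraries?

Use the kit as directed and handle the construct like any other transgene.

Doubts about priming come up when RNA is made by an arenavirus vector, such as LCMV or Pichinde, because those transcripts have no poly(A) tail. Even then, the standard 5′ kit detects them well enough that custom primers are seldom needed. Your message has a 120-nucleotide tail, so the question does not arise. It is an ordinary oligo-dT template, whatever protein it encodes.

1. Wash the cells thoroughly to remove free particles, then prepare libraries with the supplied primer.
2. Add the exact construct sequence, including its untranslated regions, to the human reference as one gene. No other LCMV genes are present to count.
3. Align treated and untreated samples to that reference, and annotate cell types.
4. Set a detection threshold using untreated cells and empty droplets from treated wells.
5. Report the positive share of each cell type for each donor.

The counts will show cell-associated mRNA, including any still trapped in endosomes. Stain for nucleoprotein if you also need evidence of translation.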